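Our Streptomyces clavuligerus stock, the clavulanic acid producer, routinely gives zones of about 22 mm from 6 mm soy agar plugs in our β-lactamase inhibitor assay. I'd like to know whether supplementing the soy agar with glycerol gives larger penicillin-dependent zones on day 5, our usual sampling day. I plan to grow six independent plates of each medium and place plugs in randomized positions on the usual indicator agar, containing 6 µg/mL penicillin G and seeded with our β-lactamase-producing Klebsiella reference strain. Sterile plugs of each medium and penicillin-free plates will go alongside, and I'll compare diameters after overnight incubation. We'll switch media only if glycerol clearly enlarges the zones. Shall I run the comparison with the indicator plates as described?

Let's see what a glycerol plug brings to the indicator plate besides, possibly, more inhibitor. It brings leftover glycerol, which Klebsiella can use, and that might alter local growth or pH. Your sterile plugs should show such an effect on the lawn, and they carry the full, unconsumed dose. They won't mimic spent agar exactly, but the edge of a 22 mm zone encloses about thirteen times the area of a 6 mm plug, so carried-over nutrients or acid will be well diluted where you take the reading.

Glycerol could also shift production of other antibiotics, such as cephamycin C, and enlarge a zone without any extra β-lactamase inhibition. But direct killing out to that diameter would appear on the penicillin-free plates too, so you would recognize it.

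Can the assay still register an increase, though? If glycerol suppressed production, you'd see smaller zones and rightly keep your medium. If it raised production, the concentration needed to protect the penicillin would be reached farther out. Complete inhibition near the plug doesn't cap that distance, and 22 mm leaves room to grow on an ordinary plate. Your routine zones also show that this strain and 6 µg/mL penicillin give a readable lawn that responds to the inhibitor. Diameter rises only slowly with concentration, so a small gain could be missed, but you only intend to act on a clear enlargement.

Glycerol might move the production peak to another day, which would matter if you wanted maximum yield. You're asking about day 5, however, and sampling both media then answers that directly. Six independent plates per medium give you the culture-to-culture scatter, while randomized positions keep differences in agar depth and lawn density from systematically favoring either medium.

So yes, run the comparison with the indicator plates as described.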